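Seeing "saturating repressor", a hasty reader concludes that expression has ceased. In engineered E. coli, T7 promoters actually retain an output that rises with promoter strength and polymerase supply, possibly because newly copied DNA is briefly unguarded. Models that omit it promise too much repression.

"Inhibitor-treated" misleads similarly. LDN-193189 only partly suppresses the SMAD1/5 signal that the growth factor TGF-β sends into cells, possibly because the drugged receptor still hands its targets to a neighbour. In each case, reduced gets read as eliminated.

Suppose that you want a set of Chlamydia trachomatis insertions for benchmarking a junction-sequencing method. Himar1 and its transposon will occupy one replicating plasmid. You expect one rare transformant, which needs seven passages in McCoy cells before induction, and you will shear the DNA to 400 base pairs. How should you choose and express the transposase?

Any design here stores a damaging activity behind imperfect restraint for many generations. Match the parts:

| Case | Restraint | Remainder | Cost |
|---|---|---|---|
| T7 promoter | Repressor | Continued expression | Repression overestimated |
| Signalling | Drug | Partial signal | Pathway underrated |
| Himar1 | Uninduced switch | Probably early transposition | Strain lost |

Losing a fraction p per generation leaves a relative yield of (1 − p)^g after g generations. The obvious choice, hyperactive C9, may therefore deliver no benchmark at all. Which hosts tolerate it must be learned by experience. It is the first choice for brief expansion on temperature-sensitive plasmids, but can fail in Chlamydia even with a riboswitch.

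Select the most active variant that remains stable for as long as you need it:

- Start with E137K, leaving position 131 as glutamine.
- Combine a tet promoter with a theophylline riboswitch, favouring low background.
- Test stability against empty vector for at least seven selective passages.
- Try the inducers separately and together, since theophylline may not raise expression.
- Sequence induced and uninduced cultures, and count only transposon-chromosome junctions.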